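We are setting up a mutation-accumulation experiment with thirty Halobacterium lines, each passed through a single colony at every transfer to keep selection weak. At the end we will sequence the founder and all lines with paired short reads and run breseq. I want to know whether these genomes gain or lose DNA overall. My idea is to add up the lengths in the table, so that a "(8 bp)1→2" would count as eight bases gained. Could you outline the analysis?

Hold those entries out of the sum at first. In Halobacterium, a call showing only a short duplication can represent a complete insertion sequence, with the notation displaying just the target copied during insertion. Your eight-base gain could really be a kilobase or more, enough to outweigh many small deletions. Single-colony transfers do nothing to change how the reads are interpreted.

Subtract the founder's calls, then classify every new 1→2 duplication of roughly 8–11 bp as a probable insertion. Do not simply assign each a kilobase, since slippage produces real tandem duplications too, and their share of these calls is unknown.

For each flagged locus, run PCR with primers in the two flanks. Size the product on 1% agarose against the length expected from the reference, then purify and Sanger-sequence it to identify the element and repeat. An insert of several kilobases may be only partly resolved, so label its length as an estimate or a minimum.

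Calculate each line's net DNA change using these measured lengths in place of the table's.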